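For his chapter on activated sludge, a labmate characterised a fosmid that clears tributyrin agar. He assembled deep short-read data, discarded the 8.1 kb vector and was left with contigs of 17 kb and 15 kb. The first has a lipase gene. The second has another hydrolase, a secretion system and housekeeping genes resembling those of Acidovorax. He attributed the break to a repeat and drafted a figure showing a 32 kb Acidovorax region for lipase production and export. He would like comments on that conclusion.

The figure assumes that both contigs came from one piece of sludge DNA, and nothing yet shows that. Ligation can also build a circle in which two independent inserts alternate with two backbones. Short reads merge the backbones, so discarding vector leaves exactly what he saw. The lipase could belong to a different organism from the secretion system.

The plausible total does not help him. His clone would be 40.1 kb with a single backbone and 48.2 kb with a pair, and phage heads take around 38 to 52 kb. The frequency of such clones is uncertain, so he needs to examine this one.

He should restreak it, because a mixed stock would confuse the analysis. In untrimmed reads from a pure colony, he should count the contig ends that continue into vector. Two favour his repeat, and four favour separate inserts. He can also divide median vector coverage by median insert coverage, expecting about one or about two respectively. That ratio is vulnerable to coverage bias and useless if clones were pooled without barcodes. Both checks come from geometry and lack validation.

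His main effort should go into long-read sequencing and assembly of the intact circle, vector included. Every backbone must be crossed completely by reads anchored in unique sequence at each end. He should then pick an enzyme that cuts the backbone once and neither contig. An ordinary clone yields one fragment and a double construct yields two, with sizes adding up to the assembly.

A vector-free connection, shown by reads or a sequenced PCR product, would support his single region. If vector intervenes, he needs two annotations and two taxonomic assignments, with terminal genes flagged as possibly cut short by cloning. Either hydrolase might clear the agar, so he should express them individually. The gene order within each contig stands regardless.

For now, the chapter should say that the two contigs may be one interrupted insert or separately cloned fragments, and that their linkage in the sludge DNA is unknown.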